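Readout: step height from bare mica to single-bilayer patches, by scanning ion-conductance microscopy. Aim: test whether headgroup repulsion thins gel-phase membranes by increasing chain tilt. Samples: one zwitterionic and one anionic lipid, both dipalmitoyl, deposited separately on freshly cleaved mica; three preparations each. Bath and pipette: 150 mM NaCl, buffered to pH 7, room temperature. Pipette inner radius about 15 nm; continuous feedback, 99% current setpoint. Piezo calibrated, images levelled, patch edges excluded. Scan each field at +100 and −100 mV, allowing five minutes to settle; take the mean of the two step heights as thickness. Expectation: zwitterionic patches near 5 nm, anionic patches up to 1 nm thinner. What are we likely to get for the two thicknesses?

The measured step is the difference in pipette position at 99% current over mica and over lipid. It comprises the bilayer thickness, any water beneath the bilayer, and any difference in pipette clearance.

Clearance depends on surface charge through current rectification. The deciding issue is whether that dependence disappears in the mean of the two scans. The Debye length is only about 0.8 nm, but feedback acts on a 1% current drop, where the approach curve is shallow, so a slight change in conductance can move the pipette by nanometres. Cancellation would require a response that exactly reverses with polarity, and the plan merely assumes one.

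First principles alone do not readily settle this. The limited experimental evidence available indicates that the response is peaked: after averaging, the tip stands farthest from a neutral surface and closer to a charged one, whatever the sign. Mica is negative, so crossing onto zwitterionic lipid adds clearance, which is recorded as height. Crossing onto an anionic bilayer more strongly charged than mica subtracts some.

The likely readings are thus around 9 nm for zwitterionic patches and around 3 nm for anionic ones, as approximate guides. The difference would have the hoped-for sign and yet be largely an artifact of charge. Thickness should be measured by AFM at a load near 100 pN. If the same zwitterionic patches give about 5 nm there, the excess in the ion-conductance mean can be assigned to clearance.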